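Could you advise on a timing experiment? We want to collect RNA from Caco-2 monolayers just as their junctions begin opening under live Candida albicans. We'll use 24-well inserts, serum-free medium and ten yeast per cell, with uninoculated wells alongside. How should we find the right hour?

Only one set of wells will carry a physical load, and a load can alter a measurement independently of the biology you're after. Jellyfish embryologists meet this when a poorly fitting graft reorients nearby cells whatever its genetic treatment, probably through strain or adhesion.

Your load is the yeast, and the vulnerable measurement is the usual one, electrical resistance. It rises nonspecifically for about six hours, possibly because yeast accumulate, even while junctions open. Waiting for a drop would make you harvest late.

Run a flux pilot instead. Add 1 mg/mL Lucifer Yellow apically at inoculation, and read basal fluorescence then and hourly for at least seven hours, checking cell death alongside. Since dye builds up slowly, also blot membrane extracts for ZO-1 and occludin at two, four and six hours. Harvest when those proteins decline and flux starts to exceed the controls'.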